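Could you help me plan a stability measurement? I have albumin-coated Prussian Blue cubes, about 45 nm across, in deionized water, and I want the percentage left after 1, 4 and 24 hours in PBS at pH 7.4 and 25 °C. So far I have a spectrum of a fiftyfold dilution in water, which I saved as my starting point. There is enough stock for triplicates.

Your absorbance will fall through two processes. Within seconds, the higher pH reversibly blue-shifts the band and lowers it by about a fifth. Over hours, the particles actually decompose. Your saved water spectrum would lump these together, so keep water only as a stability control.

Blank with PBS at 25 °C. Dilute each replicate fiftyfold into that PBS, mix, and read at 688 nm within a minute. That is its 100%. Divide its later readings at 688 nm by this value and multiply by 100, checking each time that the pH has held.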